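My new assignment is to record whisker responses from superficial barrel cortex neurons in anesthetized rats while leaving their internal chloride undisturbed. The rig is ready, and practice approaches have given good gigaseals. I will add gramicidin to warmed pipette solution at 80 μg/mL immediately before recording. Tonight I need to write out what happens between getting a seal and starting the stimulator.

The customary wait is 30–60 minutes, but that slice habit could waste 20–50 minutes per dud. In living mouse cortex, this warm, fresh mixture opens usable patches within about 10 minutes, and stragglers reportedly never come good. I will time from the seal, stimulate once series resistance settles under 100 MΩ, and replace any pipette still above that at minute ten. The rule comes from limited mouse experience, so I will plot my early rat attempts. If successes crowd the deadline, I will follow a few slow patches and extend it only if they become usable.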